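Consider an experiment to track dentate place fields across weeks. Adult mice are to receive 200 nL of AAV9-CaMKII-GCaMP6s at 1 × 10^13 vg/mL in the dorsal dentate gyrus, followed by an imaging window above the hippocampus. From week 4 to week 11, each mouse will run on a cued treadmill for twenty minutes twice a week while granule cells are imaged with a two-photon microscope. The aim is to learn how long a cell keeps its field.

The injection needs changing first. At this dose, GCaMP6s in the dentate gyrus causes generalized seizures, typically dozens or more per mouse, and some animals die. Expression in granule cells is sufficient, and jGCaMP8s causes seizures at full dose too.

Checking health at the start and finish is inadequate. Without an optical implant, GCaMP6s seizures cluster 6–8 weeks after injection and then mostly subside. With an implanted fiber they can appear at weeks 2–4, so allow for an early onset under a window as well. A lost place field could then be scored as ordinary drift in a mouse that had been seizing between sessions.

Proceed as follows.

1. Choose GCaMP6f. If the slow indicator is essential, mix one part of the GCaMP6s stock with 49 parts of sterile diluent, giving nominally 2 × 10^11 vg/mL, and inject 200 nL. Either choice nearly eliminates seizures over twelve weeks in adult mice without optical implants. Changing the promoter is not a dependable substitute.

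2. Confirm that transients seen through the window are clear enough to map fields.

3. Fit the first implanted mice with EEG and EMG electrodes, since the protection may be less complete under a window. Record both with video for 24–48 hours weekly, from week 2 through week 11.

4. Compute 19–23 Hz EEG power in 5-second windows stepped by 2 seconds. Flag excursions above 2–3 standard deviations and confirm each by eye.

5. Inspect population fluorescence for a slow build-up, rapid rise, long plateau and decline. Twenty-minute sessions can miss seizures, so this only supplements the EEG.

6. Analyze affected mice separately. If field changes are to be attributed to learning, include untrained controls at the same time after injection.

For this experiment, order GCaMP6f, and enlarge the cohort once the first mice show usable signals and quiet EEG.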